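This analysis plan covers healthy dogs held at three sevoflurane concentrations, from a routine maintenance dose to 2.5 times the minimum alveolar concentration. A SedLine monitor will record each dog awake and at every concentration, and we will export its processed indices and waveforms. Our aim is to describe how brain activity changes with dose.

No epoch will be excluded on artifact percentage alone, because SedLine sometimes flags heavily suppressed canine EEG, and exclusion could erase the deepest periods. We will review raw EEG, suppression ratio and muscle activity together, retaining nearly flat stretches with quiet muscles and acceptable impedance as probable suppression. Unflagged stretches get the same review, since they can be equally suppressed. On limited evidence, artifact at peak suppression may exceed awake values under sevoflurane yet fall below them under isoflurane or propofol, for unknown reasons. We will report results with and without exclusion.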